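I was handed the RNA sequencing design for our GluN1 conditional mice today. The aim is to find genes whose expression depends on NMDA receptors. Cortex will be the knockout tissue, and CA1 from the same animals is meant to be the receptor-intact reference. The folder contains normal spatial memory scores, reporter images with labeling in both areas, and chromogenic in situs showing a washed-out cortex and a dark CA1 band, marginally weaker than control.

The reporter labels CA1, so Cre has been active in my supposed reference. That makes the marginal fading worth taking seriously. In such a crowded layer, a nonlinear stain could stay dark with half the neurons lacking receptors, and the others might carry spatial memory. Real expression changes would then occur in both tissues and partly cancel in my contrast.

I can't just count reporter cells, since labeling takes one recombination and knockout takes two. Nor can I assume one half, which is a thinly supported figure that may not transfer between lines.

I'll request recordings from several age-matched mutants and floxed controls, near −77 mV in zero magnesium with 15 µM glycine and GABA blockers. Slow events that survive 20 µM NBQX and vanish in 50 µM D-AP5 will mean positive, as controls should be. Clear fast events with nothing left in NBQX will mean negative. I want the negative proportion and its interval, allowing for clustering by mouse. If it is appreciable, I'll compare each region with its counterpart in Cre-negative littermates instead.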